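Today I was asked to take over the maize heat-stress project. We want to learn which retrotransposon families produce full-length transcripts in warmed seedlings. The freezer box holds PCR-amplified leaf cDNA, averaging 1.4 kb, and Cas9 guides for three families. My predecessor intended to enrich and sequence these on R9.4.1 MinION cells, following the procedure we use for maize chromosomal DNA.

At 1.4 kb, this material has roughly twenty times the ends of long genomic DNA per microgram. Dephosphorylating leaves their 3′ hydroxyls apparently able to capture adapters, which would tie up over half my pores.

Before phosphatase and Cas9, I'll block 2 µg with terminal transferase (20 U), ddGTP (0.1 mM) and CoCl₂ (0.25 mM) in 50 µL at 37 °C for two hours, then inactivate and purify. Protease after cutting should give around four times the data. I'm extrapolating from human samples, so I'll confirm that adapter signal almost disappears.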